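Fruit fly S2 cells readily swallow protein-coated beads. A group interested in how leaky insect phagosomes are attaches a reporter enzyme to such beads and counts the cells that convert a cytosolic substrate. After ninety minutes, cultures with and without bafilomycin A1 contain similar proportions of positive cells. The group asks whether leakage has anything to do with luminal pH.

Luminal pH reflects proton pumping opposed by leak and buffering. A few uninhibited pumps can therefore still lower it. If cargo escape saturates after a modest drop, partial inhibition leaves the counts unchanged. Thus these counts imply, at most, that strong acidification is unneeded.

To expose the remaining drop, track internalised pHrodo beads for the full ninety minutes. Their fluorescence is a baseline, B, plus an acid-dependent gain. Vehicle gives V = B + g and drug gives D = B + rg, so

r = (D − B)/(V − B).

A positive r means acidification persists, although only ionophore calibration in known buffers yields pH.

It follows that escape must also be tested where r is zero. Ammonium chloride neutralises without relying on pump inhibition. Maintain the minimum dose that achieves this, confirm that the reporter tolerates it, and compare all three conditions together. Titrate cargo too, since percentages can conceal large losses.

Escape under both treatments, with neutrality verified, indicates no detectable requirement. Blockade by base alone implicates mild acidity, swelling or altered trafficking. Evidence for such discrepancies is sparse and mixed, so determine r yourself.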